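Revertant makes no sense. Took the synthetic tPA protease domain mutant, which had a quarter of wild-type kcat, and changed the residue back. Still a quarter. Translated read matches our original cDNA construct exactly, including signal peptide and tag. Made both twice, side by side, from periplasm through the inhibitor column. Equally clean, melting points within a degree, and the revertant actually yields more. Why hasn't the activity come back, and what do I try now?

The mutation probably never caused the loss. Your revertant still has the synthetic gene's codons, whereas wild type comes from cDNA, and a translated read hides that difference. Codon usage can shift the apparent kcat of a periplasmic protease severalfold. The mechanism is uncertain, but the higher yield suggests that faster expression is overwhelming processing or folding, leaving perhaps three quarters of the protein inactive. Such forms can still bind an inhibitor column and melt almost normally.

1. Titrate active sites in wild type, mutant and revertant with the burst substrate MUGB. If kcat per active site agrees, you have an inactive fraction and an essentially neutral mutation.
2. Get intact masses to check signal peptide removal. If your construct needs plasmin activation, check conversion and digest longer if necessary, since single-chain tPA is less active. An unexpected mass could also reveal mistranslation or modification, especially worth pursuing if kcat stays low after titration.
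3. If processing is correct, look for mispaired disulphides by nonreducing gel or peptide mapping. Weaker induction should ease either bottleneck, and DsbC coexpression helps tPA fold. Try a second expression temperature too, judging by specific activity rather than yield. The best temperature can differ between gene versions, so cooler isn't always better.
4. Sequence both whole plasmids and compare the DNA, particularly the ribosome binding site, signal peptide codons and backbone.

Meanwhile, start making the mutation in the original cDNA plasmid, then prepare it beside its parent with the same host, temperature and induction. That gives you a clean comparison even if the mechanism stays obscure, and I'd expect close to wild-type activity.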